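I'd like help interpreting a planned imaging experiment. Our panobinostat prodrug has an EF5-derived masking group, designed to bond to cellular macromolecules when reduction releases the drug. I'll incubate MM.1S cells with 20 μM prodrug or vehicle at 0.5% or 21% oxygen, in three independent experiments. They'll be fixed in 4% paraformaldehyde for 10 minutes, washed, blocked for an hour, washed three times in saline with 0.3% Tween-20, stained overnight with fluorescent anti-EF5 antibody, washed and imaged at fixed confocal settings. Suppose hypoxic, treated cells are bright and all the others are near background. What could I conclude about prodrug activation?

You could conclude that the prodrug is reductively activated in MM.1S cells at 0.5% oxygen, with little activation in air.

The antibody could in principle recognise intact prodrug, which carries the same fluorinated side chain. To give a false signal, though, that compound would have to remain in the cells through fixation, an hour of blocking, three detergent washes and overnight staining. A small, noncovalently held molecule should be largely washed out, whereas the reduced fragment stays because it is bonded to macromolecules. Your treated cells at 21% oxygen also test this directly. They receive the same 20 µM prodrug and the same processing, so retained parent compound would light them up too, and they are near background. The dark hypoxic vehicle cells likewise exclude autofluorescence or nonspecific antibody binding caused by low oxygen.

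The bright staining therefore marks cells that have reduced the mask and formed adducts. Since that reduction is the trigger for cleavage, it supports hypoxia-selective panobinostat release, although brightness does not give the amount of drug freed.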